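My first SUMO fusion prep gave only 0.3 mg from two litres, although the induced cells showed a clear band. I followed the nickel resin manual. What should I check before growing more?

Check first whether the protein was soluble. A clear band in whole cells shows expression, but much of it may be in inclusion bodies, even with SUMO. Run total lysate, pellet, supernatant, flow-through, wash, eluate and a little boiled resin on one gel, loading equivalent proportions. If you kept nothing, a 50 mL culture will do.

If the band is mainly in the pellet, try inducing at OD600 0.6 with 0.1 to 0.2 mM IPTG overnight at 18 °C. If the pellet also holds most of the host proteins, lysis was incomplete, so use 5 to 10 mL buffer per gram of cells, add lysozyme and sonicate longer on ice.

If it is in the flow-through or wash, check that the buffer is near pH 8 after adding imidazole and contains no EDTA or much DTT. Bind for an hour with 10 mM imidazole, using about 2 mL resin, and wash with 20 mM. Confirm that the construct has a His tag, since SUMO alone won't bind. If it still runs through and carries a cationic peptide, the tag may be masked, so test 0.2% sarkosyl in some unspun lysate for 15 to 18 hours at room temperature. Include it in the elution too, then dialyse it out before cleavage and check for clipping.

If it remains on the resin, elute with 500 mM imidazole and 500 mM NaCl. If the eluate was good and the loss came after cleavage or concentration, look for precipitate and keep the protein more dilute, in at least 300 mM salt.

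Scale up only once a small test works. If it stays insoluble, try an MBP fusion or different domain boundaries before refolding.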